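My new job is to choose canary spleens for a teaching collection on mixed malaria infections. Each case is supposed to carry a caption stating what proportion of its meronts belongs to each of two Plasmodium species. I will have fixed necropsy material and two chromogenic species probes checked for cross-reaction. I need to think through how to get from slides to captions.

A countable spot appears when enough probe binds the rRNA in a meront to give visible colour. A meront that neither probe lights up enters neither tally, yet percentages of the combined tally still add neatly to a hundred. My caption could therefore name the wrong majority without looking odd.

Such omissions do occur in co-infected blackbird tissue, where a pair of specific probes can label fewer meronts than a genus probe. For canaries and my reagents, I should treat that as a possibility to test in each block.

I'll take a ribbon of four 1–2 µm sections and assign them, in order, to the genus, first species, second species and genus probes. They will go through hybridization together, for which 1 ng probe per 100 µl at 40 °C overnight is a workable recipe. Then I'll find several regions present on all four and record species counts A and B and the genus mean G.

If meronts are abundant and A + B sits close to G, the caption gets ordinary percentages. If they are scarce, the case is inconclusive. If the sum overshoots, I need to look for cross-hybridization or poor genus staining.

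If it repeatedly undershoots by more than the genus slides differ, my first resort is an interval: A/G to 1 − B/G for the first species, and B/G to 1 − A/G for the second. The unassigned portion is 1 − (A + B)/G. This requires specific species probes and a genus probe that misses almost nothing, and its reliability on real sections remains to be confirmed.

I mustn't write “weak probe” under the picture. Lower sensitivity is only one candidate, alongside a divergent rRNA variant or a lineage overlooked by PCR.

For these cases, I'll print both intervals and the unassigned portion, reserving the word “predominant” for a species whose whole interval lies clearly above half.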